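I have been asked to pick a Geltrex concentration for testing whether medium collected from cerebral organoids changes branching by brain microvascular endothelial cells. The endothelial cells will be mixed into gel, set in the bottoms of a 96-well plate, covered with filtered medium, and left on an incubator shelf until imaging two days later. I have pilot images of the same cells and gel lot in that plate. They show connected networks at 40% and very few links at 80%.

The usual approach is to take the concentration that gives good networks in an endothelial-only plate assay, and its flaw is that the plate may not represent the final culture. That matters when cells are embedded around an organoid in a floating droplet. There the gel is a temporary carrier that delivers cells to the tissue as it degrades, and it must also survive shaking. For that job I would start at 80%, because networks still form on the organoid and 60% droplets break easily.

Does either consideration apply to me? The organoids contribute only filtered medium. My wells contain no tissue for the cells to reach, so any network must form in the gel itself. The gel also stays supported by a stationary well and is never collected. My pilot is essentially the final assay, and I can take its answer at face value. Using 80% would just suppress what I want to measure.

I will go ahead with 40% as follows.

1. I will thaw the same lot on ice and mix two volumes of Geltrex with three volumes of cold cell suspension, matching the pilot's final cell density.
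2. I will dispense the same volume per well as before, avoid bubbles, and let the gel set at 37°C.
3. I will add organoid-conditioned medium or matched medium incubated without organoids, keeping supplements equal. I will include the pilot medium as a reference and spread the conditions across the plate.
4. After two days, I will image every well with identical settings and measure coverage, junction density and free ends without knowing the treatments.
5. I will repeat this with independent medium collections, treating those as my replicates.

If the reference wells form their usual mesh, the gel is doing its job. I will recheck the dilution when the lot changes.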